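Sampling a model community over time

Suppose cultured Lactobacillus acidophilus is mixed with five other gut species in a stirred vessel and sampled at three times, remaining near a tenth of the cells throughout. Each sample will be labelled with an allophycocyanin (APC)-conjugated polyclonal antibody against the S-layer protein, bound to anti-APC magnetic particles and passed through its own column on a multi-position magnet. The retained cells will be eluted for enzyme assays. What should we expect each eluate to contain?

A magnetic column can retain other species along with the target, even when the antibody strongly prefers that target. After ordinary washing, expect mostly L. acidophilus, together with other live bacteria at something like 1% of its colony count on MRS agar. Many gut species do not grow on MRS, so that figure is no upper limit. An enzyme activity in such an eluate could belong to another member of the community.

The extra cells probably adhere to the target through surface proteins, although sticking to the beads or column and weak antibody binding are also possible. A warm trypsin-EDTA treatment reduces their numbers. Process every time point as follows.

1. Label the cells with the APC-conjugated antibody, and wash away the excess.
2. Bind the anti-APC particles.
3. Wash in magnetic separation buffer, spinning at 13,000 × g for 5 minutes.
4. Resuspend the pellet in 0.25% (w/v) trypsin-EDTA, and hold it at 37 °C for 15 minutes.
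5. Load the column, collect the flow-through, then wash and elute.
6. Examine both fractions by flow cytometry, and check the eluate by plating and 16S sequencing.

The fourth step makes the difference. It supplies an enzyme, warms the cells and replaces a serum-containing buffer all at once, so reproduce it in full.

With this treatment, expect a nearly pure eluate from a defined community such as this one. The L. acidophilus cells stay fluorescent, and few escape capture. A vessel seeded with faeces would give an eluate that was cleaner than before but still mixed, while a rare, native or different target would first need its purity and recovery compared with and without treatment.

If your enzyme assay needs living cells or intact surface proteins, check those in treated and untreated halves of one sample. Then build the treatment into all three time points, and assay the eluates whose purity you have confirmed.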